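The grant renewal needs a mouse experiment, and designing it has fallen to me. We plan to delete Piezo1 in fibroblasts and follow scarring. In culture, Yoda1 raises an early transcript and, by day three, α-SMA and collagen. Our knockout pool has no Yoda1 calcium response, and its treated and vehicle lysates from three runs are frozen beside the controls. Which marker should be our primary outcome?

I should assay those lysates before committing mice. Losing a minutes-long calcium signal doesn't tell me which markers need Piezo1. Even four-day effects often do, but proteins can remain inducible when early transcripts barely respond. Other groups' findings are split, so I'll check ours individually, dividing each marker's log(treated/vehicle) in knockout by the same quantity in controls. I'll favor strong responders with ratios convincingly near zero, though mechanical activation in scars may behave differently. Anything persistent goes into validated null clones before I dismiss it as off-target, since pools can retain functional cells.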